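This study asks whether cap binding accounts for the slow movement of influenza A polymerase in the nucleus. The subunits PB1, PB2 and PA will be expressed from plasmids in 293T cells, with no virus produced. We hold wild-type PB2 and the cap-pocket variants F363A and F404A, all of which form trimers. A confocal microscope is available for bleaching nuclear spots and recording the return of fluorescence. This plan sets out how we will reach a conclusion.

1. We will first measure association with RNA polymerase II (Pol II), because losing a slow host partner can speed a fully assembled trimer. F363A loses most of this association and moves about fourfold faster, whereas F404A keeps it and moves normally. We will purify complexes through tagged PB1, blot for PB2, PA and endogenous serine-5-phosphorylated Pol II, and compare Pol II per recovered complex across replicates. Only variants that preserve association will be used to judge cap binding.

2. We will measure cap binding directly and test cap-dependent reporter expression against wild type. Labs disagree on whether F404A is defective, so its normal mobility is uninformative until our construct fails both tests. H357A/E361A will be an independent candidate requiring all the same checks, since its Pol II binding and mobility are untested.

3. Using PB1-GFP, we will compare wild-type trimers, mutant trimers and the fast PB1–PA dimer. We will bleach about 1.4 µm² and image every 0.4 seconds for 30 seconds, sampling about 30 cells per condition over three transfections.

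4. We will calculate (spot − background)/(reference − background) and divide by its prebleach mean. The apparent diffusion coefficient is about 0.22w²/t½, where w is the radius of a uniform circular spot and t½ is the half-recovery time. We will inspect individual values for fast cells that may lack a subunit.

5. Normal movement of a verified binding-dead mutant will mean that cap binding is probably not a major determinant. Faster movement with host binding intact will support a role. If verified mutants disagree, we will suspect an extra defect in the one that changed.

Conclusions will apply to this strain and cell type. Pol II loss may not explain all of F363A's speed, and averaging over the tagged pool can hide a small active fraction.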